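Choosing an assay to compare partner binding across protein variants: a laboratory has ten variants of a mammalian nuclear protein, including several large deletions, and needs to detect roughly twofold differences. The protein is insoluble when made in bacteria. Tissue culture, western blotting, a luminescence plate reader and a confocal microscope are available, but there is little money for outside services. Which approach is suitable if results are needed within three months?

Use a LUMIER-style luminescent co-IP in HEK293T cells, which avoids bacterial expression and resolves twofold differences more reliably than westerns.

Coexpress FLAG-tagged variants with a NanoLuc-tagged partner, lyse with Benzonase, capture on anti-FLAG plates or beads, and read the bound luminescence. Divide by input luminescence, subtract the same ratio for a no-bait control, then normalize to captured bait, measured by FLAG ELISA or quantitative western. Run triplicates in three independent transfections.

Allow a month for cloning, a month for piloting both tag positions with wild type and a nonbinding control, and a month for measurements. Check localization by confocal, since deletions may remove nuclear import signals. Deletions may also degrade during capture and mimic weak binders, so blot whole reactions before and after. If any fade, try the proteasome inhibitor MG-132 at 20 µg/mL in every lysate.

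NanoBRET is better if the interaction doesn't survive washing, but it needs suitable filters, and large deletions can change the signal through geometry alone.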